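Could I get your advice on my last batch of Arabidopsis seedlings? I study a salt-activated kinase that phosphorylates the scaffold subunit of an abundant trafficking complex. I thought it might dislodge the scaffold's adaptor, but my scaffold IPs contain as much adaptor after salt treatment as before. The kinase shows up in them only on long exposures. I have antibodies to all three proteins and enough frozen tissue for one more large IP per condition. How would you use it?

Your adaptor band sums contributions from every scaffold captured, and probably very few carry kinase. If one in a hundred does, even complete adaptor loss there costs only 1% of the signal.

Spend the tissue on an IP against total kinase, reserving some for an IgG control. Blot for all three proteins and compare adaptor/scaffold and scaffold/kinase across conditions. If salt lowers the first while the second holds, the kinase-bound complexes differ in composition, through either adaptor loss or a preference for bare scaffold. If both subunits drop together, less complex is bound.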